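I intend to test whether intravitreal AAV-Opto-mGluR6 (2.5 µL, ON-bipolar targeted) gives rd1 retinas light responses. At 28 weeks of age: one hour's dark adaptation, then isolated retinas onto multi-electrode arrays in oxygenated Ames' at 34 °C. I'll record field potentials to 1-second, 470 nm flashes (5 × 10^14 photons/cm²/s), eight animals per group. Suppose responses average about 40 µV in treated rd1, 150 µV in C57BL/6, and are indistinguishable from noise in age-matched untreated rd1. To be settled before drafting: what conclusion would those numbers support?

Opto-mGluR6 joins the light-sensing part of melanopsin to the intracellular signalling parts of mGluR6, allowing ON-bipolar cells to respond to blue light through their own G-protein pathway. The array records the summed local currents as a micro-electroretinogram. In C57BL/6 retina, that signal is driven by rods and cones, whereas in treated rd1 it should originate in the transduced bipolar cells.

Surviving photoreceptors could in principle contribute, but rd1 rods are almost entirely lost within the first month or so, and the cones remaining at 28 weeks are sparse and lack normal outer segments. More directly, untreated rd1 retinas of the same age give only noise under the same flash and recording conditions. If residual cones could generate anything like 40 µV, they would do so in that group too. The flat controls also exclude a light artefact at the electrodes as the source.

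The numbers would therefore support the conclusion that AAV-Opto-mGluR6 treatment restores light-evoked retinal field responses in rd1 mice with advanced degeneration. The mean amplitude is about 27% of wild type at this stimulus, which describes the size of the electrical response and does not translate into a percentage of vision.

For the draft, state that treated retinas responded to 470 nm flashes at about 40 µV, compared with no detectable response in untreated rd1 and about 150 µV in C57BL/6, using the animal as the unit of analysis (eight per group).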